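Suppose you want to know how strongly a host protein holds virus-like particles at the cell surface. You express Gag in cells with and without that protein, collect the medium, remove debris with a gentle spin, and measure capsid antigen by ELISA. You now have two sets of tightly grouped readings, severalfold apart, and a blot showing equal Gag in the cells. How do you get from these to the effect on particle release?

Each reading combines capsid inside particles with capsid outside them. A tether shrinks the first pool but may leave the second untouched. As particles become scarce, free antigen can become most of what you measure. A five- to eightfold difference in medium can then conceal something like twenty- to fortyfold in particles. Tight replicates and equal expression cannot warn you, because every replicate shares the bias.

So separate the pools. Keep some starting medium, ultracentrifuge equal volumes through 20% sucrose, and measure the amount of antigen in the input, the pellet and everything above it. Verify that nothing went missing. Then divide permissive pellet antigen by restricted pellet antigen, allowing for cellular Gag. Back this up with an immunoblot dilution series, which also reveals processing differences. Provided particles contain similar amounts of Gag, you have your particle ratio.

Not every laboratory finds this gap, so compare the share that pellets in your own two conditions, and never borrow a correction factor. If you have only the medium readings, present their ratio as a probable minimum for the particle effect.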